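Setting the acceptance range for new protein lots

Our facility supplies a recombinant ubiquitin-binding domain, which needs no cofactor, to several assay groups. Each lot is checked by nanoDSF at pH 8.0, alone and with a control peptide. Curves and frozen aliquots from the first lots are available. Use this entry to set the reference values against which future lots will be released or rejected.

1. Compare untreated aliquots with ones whose protein, buffer and peptide have each been treated with Chelex before fixing any limit. Accidentally bound metal, such as zinc, can inflate even a pure reference's Tm and make sound lots fail later. Its prevalence is unknown, so measure the effect.
2. Use washed resin, equilibrated to assay pH because it starts alkaline. Mix each solution gently with about 50 mg/mL for an hour.
3. Transfer the liquid to metal-free plastic and recheck pH and concentration, since either can alter Tm.
4. Run matched triplicates of both sets, with and without peptide, so that Tm(untreated) − Tm(treated) can be judged against scatter.
5. Verify any clear decrease, because damage also lowers Tm. Expect agreement with 1 mM EDTA, no change on retreatment, and recovery with one equivalent of the suspected metal.
6. Base the limits on treated baselines and shifts between treated samples, and prepare future lots identically so that they are comparable. Mark older records "as purified" to keep them out of the calculation.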